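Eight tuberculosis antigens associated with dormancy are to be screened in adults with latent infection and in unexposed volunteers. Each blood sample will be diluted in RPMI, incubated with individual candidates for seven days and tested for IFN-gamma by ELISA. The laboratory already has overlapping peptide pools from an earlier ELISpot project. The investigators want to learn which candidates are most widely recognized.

Obtain all eight as low-endotoxin recombinant proteins, and use 5 µg/mL in 1:10 blood. The reason follows from how the signal forms. A week's IFN-gamma depends on proliferating cells, proliferation depends on continued stimulation, and stimulation requires surviving antigen. Blood proteases probably eliminate short peptides early, so pools that succeed in ELISpot can read zero here. Save them for short assays or isolated mononuclear cells. This mechanism is unproven and reports conflict, so first check a known antigen in both formats, overnight and at day seven, in both donor groups.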